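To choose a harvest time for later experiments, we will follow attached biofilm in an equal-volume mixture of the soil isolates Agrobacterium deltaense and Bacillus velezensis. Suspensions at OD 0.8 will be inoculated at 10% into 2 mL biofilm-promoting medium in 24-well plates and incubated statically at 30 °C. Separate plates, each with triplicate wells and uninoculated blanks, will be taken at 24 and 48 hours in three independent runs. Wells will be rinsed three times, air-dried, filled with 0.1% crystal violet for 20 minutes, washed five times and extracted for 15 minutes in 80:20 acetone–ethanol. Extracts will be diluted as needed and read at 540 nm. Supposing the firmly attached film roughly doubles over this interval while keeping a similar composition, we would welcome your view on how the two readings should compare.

Crystal violet staining was developed for films that cling to plastic, and it assumes that they survive washing and bind a consistent amount of dye per unit of material. Agrobacterium and Bacillus differ in envelope and matrix, so dye retention could distort a comparison between species. Here, however, one mixture is compared with itself at similar composition. Dye bound per unit mass would have to nearly halve to conceal a doubling, and nothing suggests such a change.

Bacillus velezensis also forms floating pellicles that rinsing removes. This would matter for total biofilm, but the stated quantity is the firmly attached film, which is what the washes retain.

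The solvent deserves a practical check, since 80% acetone can soften and cloud polystyrene. Any haze should be similar at both times and represented in the blanks, and dilution reduces it further. Extracts are best transferred promptly to capped, solvent-resistant tubes and read in glass. If blanks turn cloudy, ethanol or 30% acetic acid can be substituted.

After blank subtraction and correction for dilution, the 48-hour reading should be roughly twice the 24-hour reading. Of the two times, 48 hours is the better harvest for attached material.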